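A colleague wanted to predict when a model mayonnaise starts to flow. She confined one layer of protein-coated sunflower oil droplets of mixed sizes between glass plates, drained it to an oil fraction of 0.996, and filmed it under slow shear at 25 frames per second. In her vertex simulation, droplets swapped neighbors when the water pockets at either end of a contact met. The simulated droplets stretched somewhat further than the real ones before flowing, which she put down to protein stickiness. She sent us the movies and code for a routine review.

Let contacts swap while their flat part is still about one junction width long, then calibrate that cutoff against the movies. In dense, confined emulsions, a contact can collapse abruptly well before its water-filled junctions touch, however slow the shear. Waiting for them to touch makes simulated droplets yield too late. Non-adhesive droplets can collapse this way too, so the mismatch does not establish stickiness.

Write the cutoff as a junction center separation, ℓ = α√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. Her rule corresponds to α ≈ 2.0. Expect to need roughly twice that.

1. Follow many shrinking contacts, recording flat length, junction width and center separation. Take the onset of rapid collapse as the threshold, and test it at other frame rates and shear rates.
2. Measure φ at the droplet equators in every movie, since packing can affect yielding more than adhesion does.
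3. Triangulate the droplet centers. Assign each triangle a tensor Q along its long axis, with magnitude ln(aspect ratio)/2, and average by area.
4. Calculate the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate and the derivative follows the flow. Average numerator and denominator over time before dividing.
5. Set q = sign(Vxx)Qxx and fit f = 1 − 0.5 exp[(q−Q*)/λ] for the yield elongation Q* and width λ. Confirm that integrating dQxx/dt = fVxx recovers the observed shapes.
6. Run quasistatic simulations at several cutoffs with her size distribution and strain amplitude. Choose the α that reproduces the measured Q*(φ), and compare it with step 1.

These simulations become unreliable above ℓ√ρ ≈ 0.3, so batches below about φ = 0.995 need direct imaging instead. Skip the yielding analysis if shear outpaces droplet relaxation. The starting estimate rests on one emulsion system, its mechanism is unknown, and α depends on the model, so her own images should decide.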